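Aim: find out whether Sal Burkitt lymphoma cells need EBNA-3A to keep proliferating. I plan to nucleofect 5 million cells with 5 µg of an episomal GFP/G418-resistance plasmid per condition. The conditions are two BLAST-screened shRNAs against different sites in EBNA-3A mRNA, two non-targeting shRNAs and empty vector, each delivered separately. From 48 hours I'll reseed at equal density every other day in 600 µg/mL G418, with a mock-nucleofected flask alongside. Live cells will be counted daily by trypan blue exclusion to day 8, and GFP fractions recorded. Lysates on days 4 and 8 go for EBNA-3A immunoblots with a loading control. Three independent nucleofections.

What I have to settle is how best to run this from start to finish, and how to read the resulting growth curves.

Hairpins can silence unintended genes or burden the RNA-processing machinery, and BLAST cannot exclude short seed matches. However, two unrelated sequences would both have to impair growth by accident while two non-targeting hairpins did not. That is unlikely, and empty vector reveals any general hairpin toxicity.

Nucleofection injures cells, and G418 then kills those lacking plasmid, so a poorly transfected culture could appear to grow slowly. All arms share these stresses, and the GFP fractions and mock flask will show whether delivery differs enough to matter.

The plan can run as written. Cells should be nucleofected in log phase, recovered promptly in warm medium, and reseeded from 48 hours at equal live-cell density in fresh G418. The mock flask should be largely dead by day 8. Counts should be multiplied by the accumulated dilution factors and plotted as cumulative growth on a log scale, alongside viability.

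If both hairpins lower EBNA-3A on days 4 and 8 and flatten growth while controls expand, Sal cells need EBNA-3A for sustained proliferation. A plateau with high viability suggests arrest, whereas falling viability indicates death as well. An effect from only one hairpin despite equal knockdown suggests off-target activity, and normal growth argues against dependence only if knockdown is strong and sustained.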